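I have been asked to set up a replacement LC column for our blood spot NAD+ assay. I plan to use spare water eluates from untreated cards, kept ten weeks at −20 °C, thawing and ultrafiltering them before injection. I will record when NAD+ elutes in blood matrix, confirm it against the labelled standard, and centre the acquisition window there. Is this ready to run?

Protein fouling the new column is the obvious worry, but ultrafiltration takes care of that. What makes me pause is that these are crude extracts left for weeks, and anything still reactive in such a mixture can shift the amounts of its components. Indeed NAD+, which declines on cards, can grow roughly 1.5- to 2.7-fold in frozen water eluates, probably through surviving enzymes. Such readings cannot exclude deficiency, which is why extracts meant for quantification get 67% acetonitrile before storage.

To mislead me, though, that change needs a question about amount, and mine is about time. NAD+ made in the freezer is the same molecule as NAD+ from the donor, and leaves the column at the same moment. The peak may be taller, but I am reporting no concentrations. I will thaw, filter and inject as planned, and set the window around the peak.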